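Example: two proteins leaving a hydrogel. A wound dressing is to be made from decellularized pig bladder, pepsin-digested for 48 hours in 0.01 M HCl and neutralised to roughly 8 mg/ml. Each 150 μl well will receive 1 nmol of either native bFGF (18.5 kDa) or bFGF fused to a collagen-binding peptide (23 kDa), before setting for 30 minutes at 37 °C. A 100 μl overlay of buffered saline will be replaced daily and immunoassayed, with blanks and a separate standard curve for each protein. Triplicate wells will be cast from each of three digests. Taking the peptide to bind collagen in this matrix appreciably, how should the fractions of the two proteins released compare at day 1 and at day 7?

Let's count binding partners first. Each well holds 1.2 mg of matrix, mostly collagen, giving roughly 3 nmol of collagen molecules against 1 nmol of protein. With appreciable binding, much of the fusion is immobilised at any moment, and only its free fraction diffuses. Its extra mass alone slows diffusion by just 7% or so.

Could loading change the gel itself? We are adding about 20 μg, under 2% of the matrix mass, and a single binding peptide is unlikely to crosslink fibres. The fusion would have to loosen or erode the gel substantially to offset its binding, which is unlikely at that loading.

We should also allow for incomplete recovery, because bFGF can stick to residual glycosaminoglycans and lose immunoreactivity at 37 °C. Both proteins share that domain, so these losses should lower both curves without reversing them.

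We therefore expect a smaller cumulative fraction of the fusion to be released at both day 1 and day 7. Native bFGF should show the larger initial burst, though a gel several millimetres deep won't empty in a day. The daily amounts may converge later as native release slows, while the fusion's cumulative total remains lower.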